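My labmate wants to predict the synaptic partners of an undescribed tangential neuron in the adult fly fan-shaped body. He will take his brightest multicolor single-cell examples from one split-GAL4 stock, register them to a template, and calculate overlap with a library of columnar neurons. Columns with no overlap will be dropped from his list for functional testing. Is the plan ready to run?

All of his target cells come from a single stock, and he intends to treat missing branches as missing connections. At least one split-GAL4 line shows arbors covering only part of a fan-shaped body layer, and accounts of it describe shortening in types that look complete with other drivers. If his stock behaves that way, bright and consistent examples could still lead him to discard real partners.

He should first pull out any known layer-spanning cells from his stacks and measure each one's width as a share of its layer. The same types in an unrelated stock, with the same reporter and several brains on each side, provide the benchmark. Falling below it would cast doubt on his empty columns. Meeting it would make a stock-wide problem improbable.

In both cases he needs to see a partial target reproduced elsewhere, preferably with a driver built from two different hemidrivers, or otherwise in an electron microscopy volume.

He can run the overlap now, once with the observed arbor and once extended across the layer. He should test partners found in both runs first and leave the others on the list.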